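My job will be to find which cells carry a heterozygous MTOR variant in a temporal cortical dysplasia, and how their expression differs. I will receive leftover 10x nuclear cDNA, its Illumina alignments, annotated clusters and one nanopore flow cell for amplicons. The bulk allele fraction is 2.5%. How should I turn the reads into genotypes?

I will be searching thousands of observations for a small minority, and in such searches infrequent mistakes can rival the real finds. Hybrid yeast comes to mind: short stretches seem to have lost one parent's sequence even at high coverage, probably through scattered genotyping errors.

Here, nineteen nuclei in twenty offer a chance for a false mutant. Matching barcodes and taking a consensus can still overcall badly, perhaps because chimeras and tag errors create convincing molecules. The variant would then seem more widespread than it is.

I want separate evidence that each molecule existed. I will list the barcode and unique molecular identifier pairs assigned to MTOR by Illumina, and require a listed pair for strict calls. A second, permissive set will need only the barcode. Both get checked against an expected 2.5–5% mutant. Strict calls will name the carrier types, and permissive calls will serve only for expression within them. Since microglial carriage is contested, any strictly called mutant microglia will prompt a DNA check before I filter them.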